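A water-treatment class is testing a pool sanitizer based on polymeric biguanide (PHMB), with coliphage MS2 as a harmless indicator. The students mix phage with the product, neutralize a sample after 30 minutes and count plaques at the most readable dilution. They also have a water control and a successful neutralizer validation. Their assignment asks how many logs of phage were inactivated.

**1. Why might their count exaggerate inactivation?**

PHMB can gather intact phages into clumps that each make one plaque. In principle, clumps of 100 imitate two logs of kill. Neutralizer validation misses this because its phage never meets active sanitizer.

**2. What should they do before calculating?**

They should compare titers across times and dilutions in three independent runs. Sample before dosing and at 2, 10, 20 and 30 minutes, neutralize 50-fold, and plate tenfold steps beyond the first expected blank. For each plate, PFU/mL = plaques × 50 ÷ (mL plated × dilution). Counts should drop tenfold per step, and titers should never rebound beyond the water control's scatter.

**3. What may they conclude?**

If both conditions hold, log₁₀(control titer ÷ treated titer) gives the reduction in plaque-forming units (PFU). Repeated failure of either means inactivation is not quantifiable and aggregation is suspected. Evidence for clumping covers few phages, and stable clumps could pass both checks, so they should seek electron microscopy showing broken particles before claiming kill.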